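Recheck DMSO tolerance when moving RNase P inhibitors to a more native assay

Bacterial RNase P can cleave a minihelix, a short hairpin substrate, in high Mg²⁺ and salt with no loss of activity at up to 30% DMSO. Yet practical experience is that the same enzyme tolerates only about 2% with a two-strand pre-tRNA mimic in lower Mg²⁺ and salt. Keeping a screening level such as 10% DMSO for follow-up seems natural because the enzyme is unchanged, but the solvent itself may then suppress cleavage. Normalizing to DMSO-only wells would hide that loss.

One untested explanation is that DMSO destabilizes RNA folding or substrate binding when fewer ions are present. Alternatively, the substrate may set the tolerance regardless of buffer, so do not count on extra Mg²⁺ or salt to restore activity.

If your doses would take the more native assay above about 2% DMSO, dissolve the compounds in PEG 200 instead and run the assay with 10% PEG 200. This supports dose-response measurements with the mimic, although the recommendation rests on use, without a direct rate comparison against DMSO or solvent-free buffer.

Before preparing stocks for a new substrate or buffer, compare inhibitor-free initial rates in triplicate with no solvent, your required DMSO concentration and 10% PEG 200. Solvents can alter fluorescence, so calibrate each condition with uncleaved and fully cleaved substrate. The solvent-free reaction must show clear cleavage. If DMSO preserves that rate, keep DMSO. If DMSO reproducibly slows cleavage, use PEG 200, provided it preserves activity and dissolves your compounds, or titrate DMSO down and concentrate your stocks. This check detects solvent inhibition without identifying its cause.

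These limits apply to the Thermotoga maritima holoenzyme in vitro. The minihelix buffer contains 100 mM MgCl₂ and 400 mM ammonium acetate, and the mimic buffer contains 10 mM MgCl₂ and 100 mM ammonium acetate. Do not assume that 2% is safe elsewhere, since practical experience with other RNase P assays includes inhibition at 1%.

With this enzyme, keep 10% DMSO for minihelix assays in the high-salt buffer. Keep DMSO with the mimic too when potent compounds need well below 2%, using matched solvent controls. When your doses require more DMSO than the follow-up assay tolerates, move to PEG 200 and keep a solvent-free control alongside it.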